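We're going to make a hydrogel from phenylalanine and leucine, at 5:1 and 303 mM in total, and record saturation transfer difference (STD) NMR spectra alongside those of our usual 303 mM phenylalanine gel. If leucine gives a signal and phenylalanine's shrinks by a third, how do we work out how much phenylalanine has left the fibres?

Start from how the signal is made. You saturate the network, saturation passes to molecules in contact with it, and you observe those molecules in solution. With reference intensity I₀ and saturated intensity Isat,

STD = (I₀ − Isat)/I₀.

This is the fractional loss of a solution signal, so it does not count molecules in fibres. With amino acid additives, phenylalanine STD falls in stiffer, softer and unchanged gels alike. Leucine could even be joining the network.

Next, consider what changes between tubes. The mixture holds 303 × 5/6, or about 253 mM, phenylalanine. Isolating leucine's effect therefore requires an additive-free 253 mM control, on which everything else depends. Age both gels for 24 hours in D₂O.

Saturation accumulates with time. At 298 K, irradiate at 0 ppm, where only the network should resonate, for 0.25–6 seconds, with the reference at 40 ppm. Fit

STD(t) = STDmax[1 − exp(−kt)].

Differentiating at zero time gives STDmax × k. Compare this slope to limit relaxation and rebinding bias.

Net displacement would put more phenylalanine into solution, so measure that directly. Integrate its solution proton peaks against a coaxial standard, using a 10-second recycle delay.

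If the slopes agree within about 10%, treat the original fall as dilution or noise. A lower slope with more dissolved phenylalanine calls for a test of softening. A lower slope without more dissolved makes net displacement unlikely.

To locate leucine, run wet-gel carbon-13 cross-polarisation magic angle spinning NMR with 8.5 kHz spinning, 2 ms contact and a 20-second recycle delay. Broad leucine peaks with STD comparable to phenylalanine's support incorporation, while absent peaks with weak STD suggest surface contact. Separate crystals are rigid too, so look for extra powder diffraction reflections.

Finally, measure stiffness by rheology, and report any excess of dissolved phenylalanine over the 253 mM control as the net amount lost from the network.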